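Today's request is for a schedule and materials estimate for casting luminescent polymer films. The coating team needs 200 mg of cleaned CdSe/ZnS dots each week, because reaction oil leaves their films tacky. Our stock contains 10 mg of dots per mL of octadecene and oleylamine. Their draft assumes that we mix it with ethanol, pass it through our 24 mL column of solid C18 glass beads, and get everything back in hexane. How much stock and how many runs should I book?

Any estimate depends on capture, so I must fix the loading step first. Ethanol would strip away oil and precipitate the dots, and those clumps do not stick to beads by themselves. I cannot budget for that loss because its size is unknown. With methanol, the oil stays separate and coats the beads, carrying the dots with it.

Each run will load 2 mL of stock alongside methanol onto a methanol-conditioned bed. I will wash with 2 VE of methanol, follow with just 0.5 VE of ethanol for stronger extraction, and collect in hexane. VE is the volume needed to flush out 99.5% of a dye pulse.

At a provisional 80% recovery, each 20 mg load gives 16 mg. That means 13 runs and 26 mL of stock weekly, or a little over two hours at ten minutes per cycle.

The recovery figure has little replication behind it, so I will check ours by absorbance before committing. A pass only equals about one precipitation, so I also need gas chromatography and a test film.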